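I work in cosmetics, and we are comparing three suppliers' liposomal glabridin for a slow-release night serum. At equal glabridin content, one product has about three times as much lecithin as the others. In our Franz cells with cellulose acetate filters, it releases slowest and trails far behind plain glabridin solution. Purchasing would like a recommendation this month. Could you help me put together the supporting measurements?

First find out whether that product stays slowest on another filter. Its vesicles may associate with cellulose acetate, so trailing the solution proves neither slow release nor filter suitability. Filters can agree on free glabridin and still disagree about suppliers. Evidence across ingredients is limited, so test yours directly.

1. Run all three products, particularly the lecithin-rich one, on cellulose acetate and a second material of equal pore size that your receptor medium wets. Presoak both, use about six replicates and include solution controls matching each product's solvent and strength.

2. Follow sampling-corrected release for eight hours. Against square-root time, the linear slope is your rate and the squared horizontal intercept your lag.

3. Measure retained glabridin after sonicating the cut-up filters in ethanol for 15 minutes.

4. Put confidence intervals on each product's between-filter rate ratio. Clearly unequal ratios or reordered suppliers reveal interference.

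5. Eliminate a filter that combines lower rates, longer lags and heavier retention, and check receptor fluid for lecithin in case vesicles get through.

Base your recommendation on the filter that passes these checks.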